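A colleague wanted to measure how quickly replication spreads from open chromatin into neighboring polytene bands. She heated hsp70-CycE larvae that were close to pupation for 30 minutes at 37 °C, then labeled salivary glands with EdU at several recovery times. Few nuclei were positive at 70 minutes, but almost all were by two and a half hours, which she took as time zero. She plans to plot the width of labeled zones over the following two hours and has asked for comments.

The detail that stands out is the 37 °C pulse. It induces replication, but nuclei begin at widely differing times, most likely owing to uneven recovery from transcriptional shutdown. Her time zero thus pools newly started nuclei with others well under way, which would blur any progression. Her series also runs beyond about three hours, when induced replication appears to stall and becomes difficult to tell from natural replication.

She should repeat the 30-minute treatment at 35 °C, keeping the same larval stage because it has little background replication. With recovery at room temperature, entry should fall around 70–90 minutes after heating ends. Each sample needs 7–10 minutes in 4 µM EdU in PBS and immediate fixation.

That schedule rests on limited evidence. She should locate her own time zero by dissecting every ten minutes from 60 through 100, beside stage-matched unshocked animals, and choosing the first point when almost every nucleus looks early, with compact bands still unlabeled. She can then follow spreading until three hours after the pulse, allowing for roughly 20 minutes of variation in onset.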